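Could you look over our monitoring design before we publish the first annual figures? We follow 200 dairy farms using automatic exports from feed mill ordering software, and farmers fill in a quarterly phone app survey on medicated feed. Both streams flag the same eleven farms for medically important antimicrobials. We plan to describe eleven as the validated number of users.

Call it "at least eleven" for now. Premixes sold by veterinarians bypass the ordering software, and farmers may leave brief outbreak treatments out of the app, so both streams can overlook the same farms.

Add prescriptions and sales from every attending practice, including handwritten and still-valid earlier prescriptions. Link each prescription to a mill order, a clinic sale or no purchase. Add an app question about veterinarian-supplied products mixed into feed or milk. Then count farms with a purchase or reported use in any stream, listing unfilled prescriptions apart.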